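An error bar knows nothing about whatever stayed fixed while it was being calculated. I have met this twice in my reading.

In NMR titrations, chemists rank weak binders by following a proton's signal as a partner is added. Another proton on the same molecule can give a different binding constant and reverse the ranking. Nobody knows why, and refitting the first proton would never reveal it.

Psychologists score a bias toward wholes or details by directing people to read large letters or the small ones composing them. The halves of one session agree well, yet a later session agrees poorly, probably because both halves share a passing mental state. In each case the check reuses the very thing that sways the answer.

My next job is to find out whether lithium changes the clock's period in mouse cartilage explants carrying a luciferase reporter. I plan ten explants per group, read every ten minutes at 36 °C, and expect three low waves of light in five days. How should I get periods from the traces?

Any single rule I choose will be applied to every replicate, so its bias won't appear in their scatter. The rule is my proton, and explants agreeing under it are my half-sessions. With so few waves, a change of shape could delay one landmark and advance another, and I might announce either a slower or a faster clock on that basis alone. Unlike the psychologists, I can't count on another session to expose this. I have to vary the probe.

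In weakly rhythmic cells, different estimators can give significant effects of opposite sign from the same traces. For cartilage that is only a suspicion, so I'll check. Over hours 24 to 96, I'll fit a damped cosine and also take mean intervals between peaks, troughs, rising crossings and falling crossings of the mean. I'll test and report each separately. If the directions agree, I'll give the range of sizes. If significant effects conflict, I'll record the change as unresolved.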